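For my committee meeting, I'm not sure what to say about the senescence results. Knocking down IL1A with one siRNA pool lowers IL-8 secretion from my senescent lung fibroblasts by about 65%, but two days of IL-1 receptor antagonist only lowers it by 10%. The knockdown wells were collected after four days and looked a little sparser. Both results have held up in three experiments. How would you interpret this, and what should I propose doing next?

I would tell the committee that the results suggest a role for IL-1α but don't yet establish it. My leading concern is that the 65% is inflated by cell loss or off-target effects, given the single pool and sparser wells. However, IL-1α is a well-established driver of IL-8 in senescent fibroblasts, so incomplete receptor blockade is also quite plausible. Until you show sufficient blockade, the 10% cannot exclude a role for the receptor. The treatments also ran for different times, and three repeats don't remove any of these confounders.

I would propose the following, in order.

1. Correct for cell number. Count viable cells and express IL-8 per cell, alongside IL1A and CXCL8 mRNA. Slight thinning is unlikely to explain the entire 65%, but you need to know how much remains. Saved images or RNA could give you a first answer before the meeting.

2. Match the timing. Run both treatments for four days, then wash and collect fresh medium over the final 24 hours with antagonist still present. Otherwise, IL-8 secreted before the blockade takes effect can hide a real decrease.

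3. Verify the blockade on IL-8 itself. Some IL-1 targets saturate at tens of pg/ml, so residual signaling can sustain them while others fall. To see whether IL-8 is that sensitive, dilute recombinant IL-1α on nonsenescent cells until IL-8 returns to baseline. IL-1Ra needs a large excess over ligand, so try 0.1, 1 and 10 µg/ml, refreshed daily. Choose a nontoxic dose that brings IL-8 near baseline against a fully inducing IL-1α dose, starting at about 100 pg/ml and going higher if needed to cover plausible endogenous exposure. An IL-1α neutralizing antibody is a good independent test.

4. Validate the knockdown. Use two or three independent siRNAs at about 5 to 10 nM with a matched nontargeting control, and check that IL-8 tracks knockdown rather than toxicity. Measure IL-1α protein too, since partial depletion may leave enough to sustain IL-8. Restoring IL-8 with recombinant IL-1α would show that the cells can still respond.

If optimized blockade lowers IL-8, the discrepancy was dose or timing. If independent siRNAs deplete IL-1α at least as well as the pool without lowering IL-8 per cell, the pool misled you. If the knockdown holds up but verified blockade does nothing, test IL1R1 knockdown and an siRNA-resistant IL1A rescue before proposing an intracellular role for IL-1α. Those three outcomes would make a good closing slide.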